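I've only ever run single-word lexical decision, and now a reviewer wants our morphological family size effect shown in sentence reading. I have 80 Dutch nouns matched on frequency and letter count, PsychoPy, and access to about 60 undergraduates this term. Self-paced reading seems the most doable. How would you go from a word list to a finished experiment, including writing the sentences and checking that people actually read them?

I'd use a noncumulative moving window, with everyone reading all 80 nouns in about 30 minutes.

1. Pair large-family and small-family nouns, and write two neutral frames per pair that fit both, such as "Gisteren zag Anna de [noun] in een hoek van de kamer." Match de/het, and keep at least three identical words after the target.

2. Swap frames across two lists, so nobody sees a noun or frame twice.

3. Have 12 students complete the frames up to the noun, then rate the full sentences for plausibility. Rewrite predictable or odd items, and save the other 48 students for the experiment.

4. Add 40 fillers and six practice trials. Follow a third of the sentences with yes/no questions about varying parts of the sentence, give feedback, and plan to exclude readers below 80%.

5. In PsychoPy, use one line of monospaced text, advanced by spacebar. Pilot it to check that every word's time is logged.

6. Drop times below 100 or above 2,500 ms, and model log times with random effects for participants and items, including by-participant family size slopes.

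Preregister the noun plus the next two words as your region, since effects often arrive late. Expect a smaller effect than in lexical decision. If simulated power looks poor, use the maze task, which concentrates effects on the target.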